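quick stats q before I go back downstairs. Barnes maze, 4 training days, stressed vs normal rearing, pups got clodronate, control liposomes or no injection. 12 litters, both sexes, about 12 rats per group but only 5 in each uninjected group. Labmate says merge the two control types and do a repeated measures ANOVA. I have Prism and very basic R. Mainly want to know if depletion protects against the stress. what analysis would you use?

I'd use a mixed model in R, because littermates aren't independent and Prism's repeated measures ANOVA ignores that. Keep the controls separate, since control liposomes can alter newborn microglia and might amplify the stress effect.

With one row per rat per day, unique IDs and day as a factor, load lmerTest and run:

`m <- lmer(log(latency) ~ rearing*treatment*day + sex + (1|litter) + (1|rat), data=d)`

Then use emmeans:

`contrast(emmeans(m, ~ rearing*treatment), interaction="pairwise", infer=TRUE)`

Your protection test is the row comparing the stress effect under clodronate with that under control liposomes. The control liposome versus uninjected row checks for amplification, though five per group will give a wide interval. Unless uninjected rats show a similar deficit, report any protection as applying to a deficit that may need stress plus liposomes or injection.

Plot the curves to make sure a smaller gap isn't just clodronate impairing unstressed rats. If many trials hit the time limit, analyze errors with a negative binomial mixed model instead.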